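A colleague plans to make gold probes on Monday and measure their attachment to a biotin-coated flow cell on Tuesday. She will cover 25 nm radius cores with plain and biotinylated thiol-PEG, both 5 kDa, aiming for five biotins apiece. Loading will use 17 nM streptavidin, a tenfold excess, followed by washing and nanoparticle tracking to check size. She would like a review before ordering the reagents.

Most people would first raise the streptavidin to a hundredfold excess for safety. With this coating, even that leaves attachment more than ten times slower than it is with shorter plain PEG. Crowding of the biotin by adjacent chains is the suspected reason.

The better revision is to her order. She should buy the plain thiol-PEG at 3 kDa, keep the biotinylated one at 5 kDa, and mix them 1575:1 by moles. Her 17 nM loading then produces active probes, and 170 nM comes close to what micromolar protein achieves. Adding the gold a little at a time to stirred streptavidin keeps cross-linking down.

Were matched lengths essential, she would need 1.7 μM streptavidin, a thousandfold excess, to recover most of the binding. Nothing in her plan calls for that expense.

Her size check will look the same whether the probes work well or poorly. She should order the shorter PEG and accept Monday's batch on its capture rate, after subtracting attachment in a blocked flow cell.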